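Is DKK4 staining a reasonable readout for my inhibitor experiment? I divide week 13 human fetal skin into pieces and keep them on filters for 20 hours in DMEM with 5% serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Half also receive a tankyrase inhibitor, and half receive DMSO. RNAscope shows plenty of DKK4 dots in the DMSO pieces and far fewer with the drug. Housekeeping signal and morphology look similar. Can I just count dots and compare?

Yes, you can. DKK4 causes trouble when people try to locate placodes with it in uncultured human fetal skin. There it stays at background, despite being a strong marker in mice, so there would be no visible signal for a drug to reduce. Your medium contains WNT3A and RSPO2, which induce the gene, and your DMSO pieces already show that the probe detects it.

Proceed with an ordinary paired comparison. Stain both groups in the same run, image them with identical settings, and have someone blinded to treatment outline comparable areas of epidermis. Count dots per cell, using a negative control probe to establish background. Average across fields for each piece, then compare drug with DMSO within each donor. Donors are your biological replicates. Keep checking housekeeping signal and morphology, since damaged tissue can also lose staining.

If the decrease holds across donors, report that the inhibitor reduces DKK4 expression in WNT-stimulated explants. State the culture conditions in the legend so that readers do not take these levels for native expression.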